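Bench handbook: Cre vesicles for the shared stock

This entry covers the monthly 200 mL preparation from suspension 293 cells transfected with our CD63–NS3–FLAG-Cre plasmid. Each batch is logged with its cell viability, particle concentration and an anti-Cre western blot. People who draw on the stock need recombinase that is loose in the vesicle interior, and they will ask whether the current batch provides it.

1. Leave asunaprevir out of the production medium. NS3 appears to cut slowly enough to allow both packaging and release.
2. Give 3 µM only to a small control. Its cargo remains almost all anchored after purification, which identifies the fusion band.
3. Harvest at 48 hours, purify at 4°C and store at −80°C. Skip warm incubation, because even 72 hours liberates no appreciable extra Cre.
4. Log free/(free + fusion) and free Cre per particle against earlier batches. The supporting evidence is sparse and sets no acceptance threshold.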